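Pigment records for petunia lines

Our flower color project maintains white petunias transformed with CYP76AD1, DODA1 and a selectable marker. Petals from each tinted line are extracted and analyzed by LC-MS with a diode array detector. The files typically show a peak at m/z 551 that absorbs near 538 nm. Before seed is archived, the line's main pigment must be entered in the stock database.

1. Leave the name open, because betanin and gomphrenin I both fit these signals.
2. Run standards of both under conditions that resolve them, because retention time distinguishes them.
3. Spike separate aliquots with each, because only the matching standard enlarges the peak without splitting it.
4. Record the match, because hosts choose where glucose goes when no glucosyltransferase is supplied. Limited evidence indicates that Nicotiana benthamiana given these genes makes mainly gomphrenin I, probably by glucosylating betanidin at position 6 instead of 5. Petunia may differ.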